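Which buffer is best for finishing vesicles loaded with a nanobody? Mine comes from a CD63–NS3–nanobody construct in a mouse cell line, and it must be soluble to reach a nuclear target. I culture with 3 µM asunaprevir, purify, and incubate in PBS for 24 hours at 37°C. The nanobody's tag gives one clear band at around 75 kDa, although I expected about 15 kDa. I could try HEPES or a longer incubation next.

The step to change is the culture: leave the asunaprevir out. Your 75 kDa band fits intact fusion, and extending the incubation to three days is unlikely to shift it. Drug carryover might contribute, but cleavage stalls after isolation even in vesicles that never saw inhibitor, for reasons nobody has established.

You should still get loading, because the active cassette appears to cut slowly enough that part of the fusion gets sorted before releasing its passenger.

Take drug-free, serum-free medium at 48 hours and keep the spins, iodixanol flotation and PBS wash at 4°C. Blot immediately or store at −80°C. Include your old sample as the fusion marker, and vesicles from cells making unanchored nanobody as background. Score the 15 kDa signal over the sum of both bands, then check how much 15 kDa signal you get per particle. That band should withstand proteinase K until you add detergent.

I am extrapolating from Cre blots in 293 cells, so that comparison matters. Lower doses, early withdrawal and long dialysis are untested, and each would need a drug-free comparator and a cleavage time course.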